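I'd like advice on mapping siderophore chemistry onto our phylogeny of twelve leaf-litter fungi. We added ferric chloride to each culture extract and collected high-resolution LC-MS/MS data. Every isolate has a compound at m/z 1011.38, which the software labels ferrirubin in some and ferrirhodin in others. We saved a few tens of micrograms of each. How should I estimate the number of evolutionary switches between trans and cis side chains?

Your count depends on those labels, and the present spectra cannot support them. The ion you selected contains iron, and both isomers fragment similarly in that form. Reassign each isolate from its iron-free ligand first.

1. Pilot the iron removal on part of your largest sample, as the conditions were meant for milligram quantities. Add excess 8-hydroxyquinoline to the aqueous complex and hold it at 60 °C for 30 minutes. After five chloroform extractions, desalt the remaining aqueous layer on C18.

2. By positive electrospray infusion, verify the 52.91 Da shift to m/z 958.47. Isolate this protonated ion and leave metal adducts aside.

3. Collect ion trap spectra at around 35% normalized collision energy, varying it to make sure the pattern is stable.

4. Score an isolate as trans when a fragment-rich spectrum shows strong m/z 828.399. That is expulsion of internal hydroxyornithine (130.074 Da) with all three acyl groups still attached. Look also for 716.35 and the weaker 759.39 and 629.31. Should this loss make you suspect an ester-linked compound, test for survival at pH 12 for an hour, which argues against esters.

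5. Score it as cis when there is little besides consecutive acyl losses of 112.052 Da, giving 846.42, 734.37 and 622.32.

6. Never score on the mere presence of 828. Cis yields a little 828.410 through loss of acyl plus water (130.063 Da). Work near 100,000 resolving power and subtract fragment from precursor, which reduces the effect of calibration error.

7. Code intermediate patterns as unknown until you have compared them with standards. Only a few compounds support this distinction, its mechanism is unexplained, and molecules carrying both geometries have not been tested.

Then reconstruct ancestral states by parsimony or likelihood, and see how the number of switches changes when the unknowns are coded each way. State in the paper that the geometries were assigned by MS/MS.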